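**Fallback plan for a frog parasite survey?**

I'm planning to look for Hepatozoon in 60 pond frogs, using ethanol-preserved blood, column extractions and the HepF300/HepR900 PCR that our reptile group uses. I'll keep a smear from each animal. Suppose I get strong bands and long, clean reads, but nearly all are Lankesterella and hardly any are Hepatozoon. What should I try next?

**Best answer**

Most people would blame degraded DNA, but strong bands and long reads would argue against that.

I'd look at your reliance on one route from mixed template to sequence. Any route can consistently shortchange some sequences, and more of the same data won't repair that. Bacterial assemblies that start from short reads can lose entire gene clusters at extreme GC content, possibly through library bias or collapsed repeats, while independent long-read assembly finds them. Your PCR could likewise be dropping Hepatozoon, making infected frogs look free of it.

In reptiles, these primers are known to favour eimeriorinids, including Lankesterella, in mixed infections, although they were made for Hepatozoon. The trace shows no warning. In frogs I'd treat that as a suspicion, and leave those animals undetermined. Search their smears for gamonts, and retest the extracts with hemogregarine-specific primers such as HEMO, including a known frog Hepatozoon control. If masking is responsible, some Lankesterella-positive extracts should yield Hepatozoon sequence. Negative smears alone won't settle it, since they miss light infections.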